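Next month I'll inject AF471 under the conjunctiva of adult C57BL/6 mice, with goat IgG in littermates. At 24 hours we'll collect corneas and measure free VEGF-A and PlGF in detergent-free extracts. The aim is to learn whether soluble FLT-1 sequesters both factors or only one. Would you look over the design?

Add a release test before injecting. With mouse FLT-1-Fc on a plate, AF471 reduces preloaded VEGF-A signal while PlGF-2 signal holds steady. That remainder could be receptor-bound or simply adsorbed, so unchanged corneal PlGF would not exclude sequestration.

1. Incubate each ligand at 2 ng/ml in replicate FLT-1-Fc and Fc-only wells, blocked alike, for two hours at room temperature.
2. Without changing ligand concentration, add AF471 or goat IgG for six hours across the expected corneal exposure.
3. Wash, read in the linear range and subtract Fc-only background. If IgG wells barely exceed background, fix blocking or detection.
4. Verify that your ELISA standards are unaffected by sample-level AF471 and fall to background with 100 ng/ml FLT-1.

If the corneal dose clears most specific signal, a tissue rise supports sequestration, while a steady, measurable level suggests little storage or quick clearance. If it doesn't, call a flat result inconclusive. Knockdown raises free VEGF-A in mouse eyes, and although its value for PlGF is unproven, try it next and confirm protein loss.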